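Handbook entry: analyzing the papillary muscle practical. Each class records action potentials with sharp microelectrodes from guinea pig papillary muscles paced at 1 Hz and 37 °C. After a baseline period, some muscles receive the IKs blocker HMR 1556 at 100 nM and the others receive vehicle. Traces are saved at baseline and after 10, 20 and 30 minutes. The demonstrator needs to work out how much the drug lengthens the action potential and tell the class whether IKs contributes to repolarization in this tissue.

1. Confirm that the blocker is established for the species. Attribution goes wrong when a drug is carried over to an animal whose channel it barely blocks. JNJ303, for example, lengthens zebrafish ventricular action potentials at a concentration far too low to block zebrafish Kv7.1/KCNE1 appreciably. In such a case, crediting IKs requires longer late repolarization, a larger effect after IKr block and a potency check on that species' channel. Here the tissue is guinea pig, where HMR 1556 is a well-characterized, selective IKs blocker at this concentration. The ordinary analysis applies.

2. Inspect the recordings. Keep those with a stable resting potential and one response per stimulus, because a failing impalement or missed beats can change the duration without any drug action.

3. Measure action potential duration at 80% repolarization (APD80) at each time point. Average about ten consecutive beats so that beat-to-beat variation has little influence.

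4. Calculate each muscle's percentage change as 100 × (APD80 after treatment − baseline APD80) / baseline APD80. Using its own baseline allows for differences in starting duration.

5. Compare the changes in drug and vehicle at matching times, counting animals as the replicates. This step matters most here, because the effect of IKs block can be modest and an isolated preparation can drift by a similar amount.

6. Report the difference with its confidence interval. If the drug prolongs APD80 beyond vehicle, tell the class that IKs contributes to repolarization. If it does not, say that no contribution was detected, since a small one could have been missed.

7. State the pacing rate, temperature and concentration alongside the conclusion. The contribution of IKs depends on conditions, including adrenergic stimulation, so the estimate belongs to the conditions used in the practical.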